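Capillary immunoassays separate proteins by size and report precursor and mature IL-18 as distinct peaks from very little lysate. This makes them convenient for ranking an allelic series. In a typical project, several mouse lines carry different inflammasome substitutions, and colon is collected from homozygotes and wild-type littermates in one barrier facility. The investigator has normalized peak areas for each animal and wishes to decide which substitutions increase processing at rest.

Weak alleles can be misclassified as inactive because commensals enlarge the mature peak in controls and mutants alike. Rederive apparently silent lines germ-free, where the wild-type peak should almost vanish and a mutation-driven peak can persist. Run both genotypes from both environments together. For each allele, subtract the barrier-housed genotype difference from the germ-free difference; a reliably positive value supports concealment by the microbiota. Retain the barrier groups, since some alleles may require microbial ligands. Because supporting evidence covers only one line, confirm that the wild-type peak actually collapses.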